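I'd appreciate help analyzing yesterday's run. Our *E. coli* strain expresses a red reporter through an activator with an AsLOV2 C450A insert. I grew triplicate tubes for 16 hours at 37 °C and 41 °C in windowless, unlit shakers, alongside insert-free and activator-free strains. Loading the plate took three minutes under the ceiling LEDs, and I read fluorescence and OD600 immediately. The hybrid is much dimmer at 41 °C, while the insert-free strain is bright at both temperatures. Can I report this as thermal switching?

Yes, the ordinary temperature comparison applies. Light becomes a concern for C450A when cultures receive hours of continuous blue illumination, which can turn a hybrid off despite the missing cysteine. Your cells grew in darkness and saw room light for only three minutes at the end. The reporter had already accumulated by then, so that exposure should make little difference.

Here is how I would proceed.

1. Subtract the medium blank from the fluorescence and OD600 readings, and make sure both measurements fall within the reader's linear range.

2. Divide fluorescence by OD600 for each tube. Cultures can reach different densities at the two temperatures, and this keeps a lower cell count from looking like repression.

3. Calculate fold repression as the hybrid's mean normalized value at 37 °C divided by its mean at 41 °C. Show the three individual values for each temperature so that readers can judge the spread.

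4. Calculate the same ratio for the insert-free strain. A value near one indicates that the activator and reporter tolerate the warmer condition. If there is a modest decline, report it next to the hybrid's ratio, since it represents an effect of heat that does not depend on the insert.

5. Compare the warm hybrid cultures with the activator-free strain grown at the same temperature. This tells you how complete the shutdown is. If they are indistinguishable, say that output fell to background, because the assay cannot resolve any activity below that level.

6. State the incubation temperatures, how they were verified, the growth time and the fact that the shakers were unlit.

If the hybrid's drop remains after normalization and clearly exceeds any drop in the insert-free control, report it as insert-dependent thermal switching. You have no need to repeat the run under a safelight or correct for the time spent loading the plate.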